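A tube of horse blood, mixed with luminol and a chemical stimulant, glows most brightly after nearly an hour as its neutrophils release oxidants. Several other mammals are reported to peak within fifteen minutes. Borrow their recording window, and you'll call the horse's response feeble while it is still rising.

Now take Impatiens buds, cultured with Agrobacterium to introduce a gene. Give them the standard two or three days, and hardly any take it up. Give them six, and the method works well. Neither delay is understood, but in each case somebody else's clock makes a capable system look incapable.

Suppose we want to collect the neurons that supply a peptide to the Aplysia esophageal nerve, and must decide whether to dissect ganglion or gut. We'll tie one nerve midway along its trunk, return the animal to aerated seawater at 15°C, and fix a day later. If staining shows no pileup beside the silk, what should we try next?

Notice that we have again imported a stopping time from something fast, so lateness will be indistinguishable from failure. Axonal transport rates gave us our one day, just as other mammals gave the recording window and other plants the culture period. We might discard a good antibody, or the whole approach, for nothing.

Try waiting three days, since two gives mixed results. And here our comparisons run out, because waiting may not bring the signal you wanted. Instead of a pileup, look for staining to drain from the side that has lost its cell bodies, probably because those axons degenerate. Fix at 72 hours and compare both segments with the untied nerve. If the ganglion side has faded, go looking in the gut.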